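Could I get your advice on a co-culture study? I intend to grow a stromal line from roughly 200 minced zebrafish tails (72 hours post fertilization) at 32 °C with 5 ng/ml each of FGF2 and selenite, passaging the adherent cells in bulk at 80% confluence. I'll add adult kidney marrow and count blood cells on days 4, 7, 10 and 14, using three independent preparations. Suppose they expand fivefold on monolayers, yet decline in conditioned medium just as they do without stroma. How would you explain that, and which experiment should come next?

I start by asking what the monolayer provides that transferred medium loses. It offers membrane ligands, matrix with bound growth factors, and a continuous supply of secreted molecules. FGF2 and selenite alone cannot explain the expansion, assuming the stroma-free wells receive the same medium.

Preparing conditioned medium does more than collect secretions, though. The stroma consumes nutrients, FGF2 decays at 32 °C, and filters, tubes and freezing can remove dilute proteins. Could that hide soluble support? It would have to erase essentially all the activity, since the decline matches that without stroma. Serum, if present, limits adsorption, and badly spent medium might be expected to do worse than the control. Partial loss seems more likely than total loss, although a short-lived factor remains a reasonable alternative.

I also wonder about bulk passaging of minced tails, which could leave a mixture in which only some cells are supportive. But the same mixture makes both the monolayer and the conditioned medium, so heterogeneity does not undermine the comparison. It would matter if the supportive cells were so rare that their secretions worked only locally, which is itself short-range support. Cloning can wait until I want to identify those cells.

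My explanation is that the stroma supports expansion mainly through contact or close proximity, using membrane-bound or matrix-held signals such as Notch ligands, Kit ligand or adhesion molecules. I would next run a 0.4 µm transwell experiment, with marrow above living stroma, alongside direct co-culture and stroma-free inserts, using the same medium and counting days. I would also include marrow touching stroma within an insert, to check that the membrane itself is harmless. I expect separation to remove most of the expansion, in which case decellularised matrix versus live stroma is the follow-up. If expansion persists across the membrane, I would instead pursue a labile or continuously required soluble factor.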